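Dear colleague,

A dim interior in a stained flatworm tempts people to say that the RNA is scarce there. Deep cells are simply hard to label. A clearing solution brightens them, perhaps by loosening the fixed tissue so that probes can enter.

An antibiotic's failure inside an implanted catheter piece can mislead too. Host tissue fills the tube and probably excludes the drug, which may work once the tube is slit open. Both disappointments call for better access.

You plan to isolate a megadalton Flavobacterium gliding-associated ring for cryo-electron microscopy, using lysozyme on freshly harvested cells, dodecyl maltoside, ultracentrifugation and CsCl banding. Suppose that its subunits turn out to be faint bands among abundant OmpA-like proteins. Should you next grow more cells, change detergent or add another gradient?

Before any of those, look at the step performed while the specimen is still closed, because reagents often leave enclosed material unfinished. Your lysozyme faces an outer membrane much as the drug faces a plugged tube. The peptidoglycan it misses probably links those proteins into particles that sediment and band with your ring. More cells would bring more of both, and another gradient might merely cost you sample.

Try moving the digestion. Lyse on ice with 1% dodecyl maltoside, clarify, and pellet at 140,000 × g. With the wall now exposed and concentrated, resuspend in detergent buffer with 5 mM EDTA and 0.5 mg/mL lysozyme. Allow 15 minutes at 37 °C, then pellet again before banding. The evidence for this is qualitative, so run the old order alongside; your subunits should become more prominent with the new one.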